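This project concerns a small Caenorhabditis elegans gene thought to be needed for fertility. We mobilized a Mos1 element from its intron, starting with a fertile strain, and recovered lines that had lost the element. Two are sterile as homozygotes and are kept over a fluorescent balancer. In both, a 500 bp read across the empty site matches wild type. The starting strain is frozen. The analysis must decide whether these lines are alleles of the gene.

**Origin of the data.** An empty site arises when transposase cuts out the element and the cell repairs the broken chromosome. Our reads describe only 500 bp of that chromosome. In Drosophila, P-element excision lines can have a flawless site and an indel of a few bases 1–2 kb away. That evidence is sparse, the link to repair is inferred, and it may not apply to Mos1. We will therefore check directly before attributing sterility to another locus.

**Provisional status.** Both lines will be listed as having lost the element, with an intact site, unsequenced flanks and unexplained sterility.

**Primary analysis.**

1. We will prepare DNA from nonfluorescent homozygous worms.
2. We will tile the promoter and whole transcript with overlapping amplicons, extending no less than 2 kb to either side of the site.
3. We will sequence all products regardless of size, because an ordinary gel cannot resolve a difference of a few bases.
4. We will sequence the same tiles from the thawed starting strain, our wild-type strain and any other alleles. The starting strain is the essential comparison, since differences from the assembly may predate excision.
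5. We will retain every change unique to a sterile line, including non-coding changes, and verify it in a fresh PCR.

**Genetic tests.** Using heterozygous parents, we will test complementation against a spanning deficiency, independent alleles and mutations in adjacent genes. We will also attempt rescue with a wild-type transgene and measure transcripts from the gene and its neighbors.

**Decision rules.** Failure to complement the deficiency and other alleles will implicate the locus even if transcript levels are normal. Complementation of the deficiency will favor a mutation elsewhere. If sterility maps here without a sequence change, we will extend the tiles to seek regulatory lesions, as 2 kb is only a starting distance. Rescue will be reported as identifying the gene, without proving that a specific indel causes sterility.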